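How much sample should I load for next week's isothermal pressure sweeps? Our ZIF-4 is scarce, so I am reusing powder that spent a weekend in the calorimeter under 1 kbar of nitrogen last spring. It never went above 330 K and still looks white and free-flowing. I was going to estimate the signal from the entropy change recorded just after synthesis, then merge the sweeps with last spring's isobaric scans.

Treat that vial as a new material, and remeasure it before choosing a mass. A weekend is long enough for nitrogen in the pores to displace the transition by tens of kelvin and cut the heat per gram by as much as roughly tenfold. Part of the loss comes from a dense polymorph, which can form under gas even at your mild temperatures. Appearance cannot rule this out.

Start with ambient-pressure calorimetry over a generous range, especially above the old peak. Size the loading from today's entropy change per total mass, using m = Q/[TΔS(total)], where Q is the heat you need for a clear signal.

Then take quantitative diffraction patterns on the warm and cold sides of the transition. Subtract the dense and untransformed mass fractions from one to get f, and report ΔS(total)/f as well.

Before merging datasets, repeat one of last spring's isobars, since storage and further cycling may reduce the heat again. Do not count on evacuation to restore the powder. Reactivation is untested, and the dense phase will probably remain.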